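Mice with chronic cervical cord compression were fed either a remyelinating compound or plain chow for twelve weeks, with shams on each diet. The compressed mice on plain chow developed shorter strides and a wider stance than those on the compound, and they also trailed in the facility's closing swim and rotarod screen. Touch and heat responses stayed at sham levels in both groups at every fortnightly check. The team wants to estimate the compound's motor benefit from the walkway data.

Begin with what determines a stride. As a bookkeeping approximation, write a mouse's mean stride length as

L = S − M − G + e,

where S is the mean for shams on the same diet, M is shortening from motor loss, G is shortening from guarding painful paws, and e is individual variation averaging zero.

Subtracting a compressed group's mean from its sham mean gives its deficit:

D = S − mean(L) = M + G.

The apparent benefit of treatment is therefore

B = D(chow) − D(compound) = [M(chow) − M(compound)] + [G(chow) − G(compound)].

Only the first bracket represents motor benefit. When a treatment spares movement but increases pain, the second bracket can be negative enough to flip the sign of B. The ranking must then come from swimming, which unloads the feet, and an endpoint rotarod test.

Here, responses to both touch and heat remained at sham levels throughout. There is no hypersensitivity to drive guarding, so the second bracket can be taken as zero. The closing screen also orders the groups as the walkway does. Thus B estimates motor benefit, and the ordinary gait analysis applies:

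1. Select continuous walkway crossings using the same criteria for all groups, blind to diet.
2. Average the week-twelve strides within each mouse, since the animal is the unit of observation.
3. Calculate D for each diet and subtract to obtain B.
4. Fit a model with surgery, diet and their interaction, allowing for cage if mice shared food. The interaction corresponds to B and supplies its confidence interval.
5. Repeat for stance width, defining the deficit as compressed minus sham so that positive B still means benefit.

Report both estimates with their intervals. The treated mice's longer, narrower steps can be read as better preserved motor function, and no further experiment is needed to interpret them.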